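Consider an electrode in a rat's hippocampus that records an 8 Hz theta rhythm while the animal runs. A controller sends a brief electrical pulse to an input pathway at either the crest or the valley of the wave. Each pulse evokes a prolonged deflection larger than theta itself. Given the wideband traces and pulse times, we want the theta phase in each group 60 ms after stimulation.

Write the groups' filtered complex signals as E + A and E − A, where E is evoked and ±A is ongoing. At onset, E is small, so they are opposite. Zero-phase filtering imports later response into E at 60 ms. If E dominates, both angles approach arg(E), despite flawless targeting.

Excluding that future contribution requires a raw window x ending at 60 ms. Phase is then the last sample's angle in IFFT(H × S × FFT(x)), where S zeroes negative frequencies and doubles positive ones, and H is a causal 6–10 Hz filter's complex response. Because H lags, preserved opposition cannot exclude genuine resetting.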